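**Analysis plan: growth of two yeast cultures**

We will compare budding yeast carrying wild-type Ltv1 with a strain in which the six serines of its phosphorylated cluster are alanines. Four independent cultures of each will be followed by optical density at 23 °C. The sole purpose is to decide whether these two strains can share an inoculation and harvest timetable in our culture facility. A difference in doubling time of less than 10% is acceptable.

Normal growth of this mutant misleads when it is taken to mean that phosphorylation is dispensable, since replacing only three of the serines impairs growth. Our decision concerns only how fast these two particular strains divide, which we measure directly, whatever the mechanism behind it.

We will therefore fit the natural logarithm of optical density against time during exponential growth and calculate doubling time as ln(2) divided by the slope. We expect similar values, and will adopt one timetable if the 95% confidence interval for their ratio lies between 0.90 and 1.10.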